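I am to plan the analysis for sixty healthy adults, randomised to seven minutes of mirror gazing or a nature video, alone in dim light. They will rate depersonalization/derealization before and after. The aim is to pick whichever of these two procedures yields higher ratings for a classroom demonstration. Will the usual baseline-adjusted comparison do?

There are two arms and nobody is left untouched. An active comparator makes a treatment look weaker, as when a fly geneticist's "inactive" toxin control itself dulls behaviour, possibly through indirect toxicity. Passive nature viewing in these conditions does raise detachment in average and high dissociators, so this contrast would understate the mirror's total effect.

But that error requires the video to stand for no induction, and here it is simply the other candidate. Whatever detachment it produces belongs in the answer, and a reading group couldn't change the ranking. I'll keep both arms, compare final ratings adjusted for baseline, and report the difference with its confidence interval.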